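How can calcium keep oscillating when its entry channels are disabled? I have been reading about ORAI pore mutants, which flatten the usual entry assay but only partly inhibit spiking. Deleting all three channel types soon stops it. Probably the mutants admit just enough calcium to refill the cell's stores.

So a blank in one test needn't mean absence in another, and it takes real removal to tell. Now for next month's work.

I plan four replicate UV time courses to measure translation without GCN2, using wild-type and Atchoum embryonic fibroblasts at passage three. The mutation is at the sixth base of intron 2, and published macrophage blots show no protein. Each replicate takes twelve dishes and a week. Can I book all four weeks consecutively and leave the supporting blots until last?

That schedule stakes everything on somebody else's blank. My splice site, like the pore, is damaged but still there, and probably lets something through. If leftover GCN2 is active, I will underestimate its contribution four times over, with reassuring error bars.

Atchoum fibroblasts do contain GCN2, with or without UV, though its function is unsettled. The blots therefore move to week one. I will compare both lines with validated exon 12 deletion fibroblasts, untreated or given 50 mJ/cm² and 30 minutes' recovery, lysing directly in denaturing buffer. Total and phosphorylated GCN2 get parallel membranes. Only then will I book the replicates, with the deletion as my null.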